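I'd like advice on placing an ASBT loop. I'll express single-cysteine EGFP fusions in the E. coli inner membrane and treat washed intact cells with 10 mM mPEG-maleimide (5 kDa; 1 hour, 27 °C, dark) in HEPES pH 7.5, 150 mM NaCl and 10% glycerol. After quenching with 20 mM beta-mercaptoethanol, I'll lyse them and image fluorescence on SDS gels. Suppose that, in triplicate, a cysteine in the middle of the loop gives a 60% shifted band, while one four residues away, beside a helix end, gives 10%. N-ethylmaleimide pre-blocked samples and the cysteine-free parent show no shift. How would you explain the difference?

Let's follow a cell through the hour. It has been washed into a mild, roughly isotonic buffer, and the glycerol soon equilibrates, so nothing should rupture its inner membrane. The PEG first meets the outer membrane, which normally restricts a polymer this large. That could limit delivery, but a 60% cysteine-dependent shift indicates substantial access, and both mutants should present much the same barrier.

Could 10 mM reagent push on into the cytoplasm and make an inward loop look outward? We would need a hydrated 5 kDa chain to cross the bilayer and survive millimolar glutathione, or most of the cells to be broken. Neither is likely under these conditions. A few damaged cells could contribute to the 10%, but hardly explain 60%. A known cytoplasmic cysteine would measure that background.

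Next comes lysis, when the inward faces become exposed. Could they label then? We have already added a twofold excess of thiol, which consumes maleimide within seconds to minutes at pH 7.5, so a few minutes of mixing closes that window.

We should therefore place the loop on the periplasmic side and explain the difference by local accessibility. The middle cysteine projects into solvent, while the one beside the helix is probably shielded by protein or lipid headgroups, or ionises less readily there. Assuming simple first-order labelling, the rates differ roughly ninefold. The weak site gives no reason to put a membrane crossing between them, and four residues could not span the bilayer anyway.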